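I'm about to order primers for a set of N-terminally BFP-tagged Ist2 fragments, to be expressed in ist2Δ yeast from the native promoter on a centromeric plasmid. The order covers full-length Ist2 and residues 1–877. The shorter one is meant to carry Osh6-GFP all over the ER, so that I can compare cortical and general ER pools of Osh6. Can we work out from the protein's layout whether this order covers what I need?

Start with what positions Ist2. Its transmembrane domain sits in the ER, its tail binds Osh6, and residues 878–946 hold the plasma membrane. Subtracting that last piece seems to predict an even ER distribution, provided that the remainder behaves normally.

That assumption is the weak step. BFP-Ist2[1–877] mislocalizes and looks aggregated, even at low copy with its own promoter. Losing C-terminal attachment is responsible, and a CAAX lipid anchor corrects it. A change in Osh6 behavior could thus reflect either relocation or a shortage of working Ist2.

It follows that you need to see the fragment before using it, particularly as outcomes vary from lab to lab. Add primers for a CAAX version, which serves as a cortical control. Image several transformants of all three constructs with an ER marker, looking for smooth truncation signal that includes the nuclear ring.

Clumped, faint or misplaced signal calls for new primers. First try another tag, another cut point, or residues 704–761 grafted at several positions on another ER protein, screening each because none is proven. Keep the construct that stays intact, spreads through the ER and recruits Osh6.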